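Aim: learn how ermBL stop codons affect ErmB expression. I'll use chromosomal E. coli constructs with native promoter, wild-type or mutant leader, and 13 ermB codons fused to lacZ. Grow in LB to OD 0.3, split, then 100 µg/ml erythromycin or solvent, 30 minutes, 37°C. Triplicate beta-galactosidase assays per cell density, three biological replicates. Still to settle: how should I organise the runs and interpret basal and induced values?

Run wild type and every mutant together on three separate days, each from a fresh colony, with a lacZ-free background control. Stagger the splits so every culture gets exactly 30 minutes, and randomise assay order. Average the technical triplicates, giving n = 3. Report basal and induced Miller units and their paired ratio, comparing log values with day as a block.

Raised basal activity indicates derepression. Normal basal activity with little drug response indicates lost induction, as expected if a stop prevents ribosomes from reaching the stall site. High activity in both conditions indicates constitutive expression. Absolute values matter because the last two patterns both give ratios near one.

The fusion may turn over differently from native ErmB, but every construct makes the same reporter protein and shares the same downstream RNA, so this should not create differences between leaders. The native promoter, leader and ermB start region are retained, so I can read differences from wild type as effects of the stop codons on ermB expression.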